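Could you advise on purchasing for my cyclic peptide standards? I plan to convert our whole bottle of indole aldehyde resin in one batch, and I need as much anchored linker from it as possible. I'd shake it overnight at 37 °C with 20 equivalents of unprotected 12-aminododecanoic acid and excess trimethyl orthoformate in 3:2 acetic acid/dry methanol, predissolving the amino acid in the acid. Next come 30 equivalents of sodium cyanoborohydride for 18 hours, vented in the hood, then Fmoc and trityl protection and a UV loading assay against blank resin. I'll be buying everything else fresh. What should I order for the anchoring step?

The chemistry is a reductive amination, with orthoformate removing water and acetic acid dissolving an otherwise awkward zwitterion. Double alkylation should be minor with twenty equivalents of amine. But does the orthoformate only remove water? Overnight in warm, acidic methanol it might also consume amine or tie up the aldehyde as its acetal. Excess amino acid should cushion the first, and the second is reversible, so I can't tell from the mechanism whether either matters.

What decides it is a difference found experimentally. On indole aldehyde resin in 3:2 acetic acid/methanol, 3 Å molecular sieves give about three times the loading that orthoformate does, despite the acid. The explanation remains open, and the evidence is narrow. With a readily soluble amine in another solvent, orthoformate might be perfectly good. Your poorly soluble, unprotected amino acid needs this acidic mixture, however, which puts you in just the conditions where it falls short, with the whole bottle at stake.

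I would therefore order 3 Å sieve beads in place of the orthoformate, about 33 g per gram of resin, together with 12-aminododecanoic acid, glacial acetic acid, anhydrous methanol and sodium cyanoborohydride. Keep your solvent ratio and equivalents, and shake with the sieves for 18 hours at 37 °C. Then decant the resin suspension away from them and reduce it, vented as planned.

Wash with methanol until the sieve dust is gone before drying and assaying, or its weight will make the loading read low.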